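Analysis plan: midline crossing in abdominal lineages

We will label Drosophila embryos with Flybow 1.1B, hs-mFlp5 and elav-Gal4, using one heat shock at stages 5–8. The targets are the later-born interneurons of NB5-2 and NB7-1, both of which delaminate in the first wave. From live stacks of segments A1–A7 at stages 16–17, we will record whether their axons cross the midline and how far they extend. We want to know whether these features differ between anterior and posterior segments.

The single early shock suits these targets. That timing falls short when a project needs the late-delaminating NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 or NB6-4, for which a separate stage 11 cohort is added. Clones from early neuroblasts also usually lack their first-born cells. Both of our neuroblasts delaminate early, and we are measuring their later progeny, so neither limitation affects the question.

1. We will collect eggs for one hour and age them for 2.5 hours at 25°C, timed from the end of collection.

2. Plates will be sealed and placed in a 37°C water bath once, for 28 minutes.

3. Embryos will be held at 14.5°C for 16–18 hours and then at 25°C for 5.5 hours. We adopt this as a workable schedule, without claiming that it is the best one.

4. We will image live at stages 16–17, recording the embryo, stage and segment for every clone.

5. Clones will be assigned by comparing cell body positions and projections with DiI reference lineages, with the default GFP providing landmarks. A clone will not be rejected for lacking its earliest neurons. We will exclude clones whose axons cannot be separated from neighbours of the same colour.

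6. For each accepted clone, we will score midline crossing and measure the longitudinal reach of the target interneurons as a fraction of segment length. Any early-born motorneurons that happen to be labelled will be left out of the measurements.

7. We will compare A1–A3 with A4–A7 separately for each lineage, accounting for stage and for multiple clones from one embryo. Differences will be reported with confidence intervals and described as applying to the labelled interneurons.

A late cohort would use microscope time to supply lineages outside this study. We will proceed with one cohort shocked at stages 5–8.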